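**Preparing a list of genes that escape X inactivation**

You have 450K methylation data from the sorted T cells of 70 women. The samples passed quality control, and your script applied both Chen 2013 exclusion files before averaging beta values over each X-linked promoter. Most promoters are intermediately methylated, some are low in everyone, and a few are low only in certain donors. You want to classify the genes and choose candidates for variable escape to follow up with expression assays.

**Check first:** Donor differences may reflect sequence variants under the probes. The Chen polymorphic file has no X or Y entries, although its cross-reactive companion covers both chromosomes. Your X data are therefore unfiltered for polymorphisms, and genotype could pass for variable escape.

**Fix:** Join each file separately to the manifest and count unique probes per chromosome. Add a recent variant annotation with demonstrated X coverage, ideally covering each probe's last five bases and extension site. At minor allele frequencies above 1%, expect roughly 150–180 X probes to be flagged. The array-wide exclusion rate cannot predict this number. Keep the cross-reactive filter and leave autosomal processing unchanged.

**Before classifying:** Consider dropping probes in repeats and cancer-testis promoters, since the latter are typically methylated regardless of inactivation. Recalculate the promoter averages, then check alignment specificity for candidates in retained repeats or the X-transposed region.

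**Confirm:** Tabulate each step's removals by chromosome, and record the reference version and frequency threshold with your shortlist.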